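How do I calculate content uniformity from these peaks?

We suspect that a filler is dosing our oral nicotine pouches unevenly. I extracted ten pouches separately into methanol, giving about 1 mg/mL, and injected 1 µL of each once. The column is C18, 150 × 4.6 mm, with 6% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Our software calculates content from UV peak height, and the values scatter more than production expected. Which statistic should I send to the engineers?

A standard deviation from those heights could blame the filler for variation created in the chromatograph. Nicotine is retained here by a low concentration of a chaotropic counterion. In that regime, a methanolic injection can deform the peak differently each time, although its volume is under 0.1% of the void volume. A broader peak is shorter at the same content, and one injection per pouch cannot separate that from uneven dosing.

Work through the following before reporting.

1. Reinject your most concentrated extract about six times without changing anything. Overlay the runs and examine shoulders, widths, tailing and areas. Differences within one vial cannot come from the filler.
2. Move to 20 mM ammonium hexafluorophosphate in the aqueous component, with 0.1% formic acid throughout. Make the final samples and calibrants in mobile phase if you can. These are the main corrections, since merely switching to areas leaves unstable peaks to integrate.
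3. If the salt and methanol cannot be changed, use 0.5 µL for both samples and calibrants.
4. If higher salt makes the run too slow, increase the temperature or organic fraction.
5. Repeat the overlay under the final conditions. Should the shape still wander, compare methanol and mobile phase at matched load, then try different volumes containing the same mass to tell solvent effects from overload. Check the UV spectrum of any extra peak before labeling it an impurity.
6. Once the shape holds, recalibrate, preferably by area, and remeasure all ten pouches. Report the mean content and RSD = 100 × s/mean, where s is the standard deviation between pouches. Give the RSD for repeat injections beside it, and note that the pouch figure also includes extraction variability.

The remedies rest on limited experience with one C18 brand, and it is not known where between 5 and 20 mM the instability stops. Your second overlay is what shows that the measurement is fit to judge the filler.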